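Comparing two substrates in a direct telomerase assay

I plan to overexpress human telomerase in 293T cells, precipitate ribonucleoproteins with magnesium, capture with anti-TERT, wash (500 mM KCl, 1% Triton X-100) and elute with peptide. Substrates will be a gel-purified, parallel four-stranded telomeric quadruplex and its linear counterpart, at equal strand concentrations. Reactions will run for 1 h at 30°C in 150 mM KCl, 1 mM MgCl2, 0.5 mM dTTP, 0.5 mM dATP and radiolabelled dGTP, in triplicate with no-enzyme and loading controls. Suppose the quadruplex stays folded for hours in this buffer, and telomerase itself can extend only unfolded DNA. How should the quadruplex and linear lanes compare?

If telomerase can use only unfolded DNA, the signal depends on how much free strand each reaction supplies. The linear substrate is available immediately, whereas a quadruplex that stays folded for hours releases only a small share of its strands during the assay.

A co-purifying helicase could change that. DHX36, for example, can associate with telomerase RNA and unwinds parallel quadruplexes, and the dATP and magnesium could fuel it even without ATP. However, it would have to survive anti-TERT capture, a wash in 500 mM KCl and 1% Triton, and selective peptide elution, in sufficient quantity to open an appreciable share of the substrate. That purification should remove most loosely associated protein. Traces are possible, but enough to equalize the lanes is unlikely.

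A little unfolded DNA may also remain after gel purification or appear through slow dissociation. Because telomerase binds primers tightly, this could give more signal than its percentage suggests. To erase the difference, though, it would have to approach enzyme saturation by itself, which is mainly a concern at high total DNA concentrations. With freshly purified, stable quadruplex at moderate concentration, a weak background is more likely.

The linear lane should therefore show a strong ladder with six-nucleotide spacing, and the quadruplex lane should be much fainter or nearly blank after normalization to the loading control. The no-enzyme lanes should show no extension. A faint quadruplex ladder would be consistent with a little free strand and would not show that telomerase extends folded DNA.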